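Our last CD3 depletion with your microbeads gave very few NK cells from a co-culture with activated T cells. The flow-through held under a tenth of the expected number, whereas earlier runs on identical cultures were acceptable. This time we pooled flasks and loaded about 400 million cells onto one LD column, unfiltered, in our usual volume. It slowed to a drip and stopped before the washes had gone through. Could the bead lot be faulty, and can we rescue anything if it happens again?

A faulty lot is unlikely, as this looks like an overloaded, clogged column with your NK cells trapped inside. An LD column takes up to 100 million labelled cells within 500 million total, and a T cell-rich culture could exceed that labelled limit several times over. Unfiltered clumps make it worse.

For the next run:

- Remove any magnetic activation beads, and treat clumpy samples with DNase I, about 100 µg/mL for 15 minutes in EDTA-free medium.
- Scale labelling to the cell count, using 80 µL buffer and 20 µL beads per 10 million cells.
- Pass the cells through a 30 µm filter just before loading, in cold, degassed buffer with 0.5% BSA and 2 mM EDTA.
- Split 400 million cells across four or five columns, with about 500 µL on each.

If one stalls again, keep the flow-through and pipette off whatever remains in the reservoir. Take the column off the magnet, add 3 mL buffer and flush it into a separate tube with the plunger. That releases T cells too, so filter, count and rerun the mixture on fresh columns, then check viability and CD3 purity.

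To rule out the lot, run 10 million filtered cells and stain both fractions. If recovery or depletion is still poor, send technical support the lot number and plots.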